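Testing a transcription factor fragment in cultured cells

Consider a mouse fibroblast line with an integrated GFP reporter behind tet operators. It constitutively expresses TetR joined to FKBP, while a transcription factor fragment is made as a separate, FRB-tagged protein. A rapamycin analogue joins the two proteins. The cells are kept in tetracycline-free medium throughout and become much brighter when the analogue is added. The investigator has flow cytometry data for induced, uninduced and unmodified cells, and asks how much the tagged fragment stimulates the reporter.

A drug-dependent change in reporter signal reflects everything that the drug brings to the promoter or takes away. When a fragment is fused directly to TetR and released with anhydrotetracycline, both leave together. TetR alone can drive expression in some settings, including *Plasmodium berghei* blood stages, so that design needs a matched, single-copy TetR-only line before the fragment receives any credit.

In the present example, TetR occupies the operators in both conditions, and only the tagged fragment moves. Whatever TetR contributes is already included in the uninduced reading, in the same cell line with the same locus and copy number. The ordinary comparison of induced with uninduced cells is therefore appropriate, and a separate TetR-only line is unnecessary.

Calculate fold activation from mean fluorescence as (induced − unmodified) / (uninduced − unmodified). If uninduced cells are scarcely brighter than unmodified ones, give induced minus uninduced instead. Test the increase across independent experiments. A significant rise supports the straightforward conclusion that recruiting the tagged fragment stimulates this reporter in these cells.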